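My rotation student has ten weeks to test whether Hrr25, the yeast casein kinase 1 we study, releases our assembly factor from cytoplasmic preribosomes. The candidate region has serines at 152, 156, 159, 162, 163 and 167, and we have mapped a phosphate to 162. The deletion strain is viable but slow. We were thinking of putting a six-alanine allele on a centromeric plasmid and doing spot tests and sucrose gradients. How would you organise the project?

Have your student build several alleles in week one, above all the 156/159/162 alanine triple. It includes your mapped site and follows the kinase's preference for serines three residues apart. The six-alanine protein could look normal even if you are right, because the extra changes may slacken binding enough to make Hrr25 unnecessary. Its result must not decide whether the others get tested.

Alongside those two, make alanine alleles at 156/159, 159/162, 156/159/162/163 and 152/163/167, plus glutamates at 156/159/162. Introduce them into the deletion strain, with wild-type and empty plasmids as controls, and do spots and gradients on the whole set.

Spend the remaining weeks on the allele that holds the most factor on particles. Look for stalled RNA processing and for growth inhibition on overexpression in wild-type cells. Matching glutamates should give relief, though mimics sometimes fail.

Finally, compare the proteins in a purified Hrr25 assay. If the six-site version is less phosphorylated than the triple but supports better growth, compare their salt extraction. Loosened binding is only an inference from one other factor, and your sites could instead prove redundant.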